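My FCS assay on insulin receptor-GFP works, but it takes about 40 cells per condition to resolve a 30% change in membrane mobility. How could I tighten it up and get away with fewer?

I'd first find out whether the scatter comes from the measurement or the cells, then measure each cell before and after treatment if you can. Needing 40 cells implies a coefficient of variation near 45 to 50%, assuming 80% power. Bringing that to 30% would cut you to about 17.

Take ten cells, measure three spots on each, and repeat each spot after refocusing. Comparing the variance between repeats, spots and cells tells you which of these will pay most.

1. If cells differ most, pair the measurements. With a standard deviation of 30% in the paired changes, about ten cells would do. Include vehicle pairs for drift and bleaching, and fix the time after treatment, since insulin drives internalization within minutes.

2. If spots differ most, average four or five per cell. Use flat membrane, away from edges and bright vesicles, and always the same surface.

3. If repeats differ most, improve focus and sampling. Defocus enlarges the illuminated area and lengthens the diffusion time, so focus for maximum counts per molecule and use a focus lock. Collect 60 to 100 seconds per spot in runs of 15 to 20 seconds, rejecting spikes and drift by a preset rule. Use a power at which halving it leaves the diffusion time unchanged.

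4. Constrain the fit. Fix or share the triplet and fast component times, so they cannot trade against membrane diffusion. You can try this on your existing data today. If you fit a decay near 1 ms as blinking, it may instead be receptor on intracellular membranes within the focus. If it lengthens when you double the pinhole diameter, fit it as 3D diffusion with its fraction free in each recording.

5. Standardize the biology. Choose a narrow, low expression range, and keep serum starvation, confluence and temperature consistent.

Analyze log diffusion coefficients with one value per cell, and interleave conditions across at least three days, including day in the analysis.

If focus or membrane movement still dominates, try line-scanning FCS across the membrane, which lets you correct for movement, or z-scan FCS, which removes the focusing error. Both take longer per cell, so compare total microscope time.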